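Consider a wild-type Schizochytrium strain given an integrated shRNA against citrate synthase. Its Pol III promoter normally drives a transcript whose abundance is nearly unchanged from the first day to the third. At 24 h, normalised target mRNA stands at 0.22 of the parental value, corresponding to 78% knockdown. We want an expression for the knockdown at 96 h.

Ordinarily one sets K(96) = K(24), but this mistakes steady transcription for steady silencing. Knockdown reflects active silencing complexes, and here it dwindles, possibly because no RNA-dependent RNA polymerase amplifies the signal. Write instead K(96) = K(24) − L. Introducing that polymerase regains about 20% at 96 h. If the gain equals the loss, L ≈ 0.20, giving 58%. If the gain is relative, 1.2 × K(96) ≈ K(24), giving 65%. Equating gain with loss is an assumption, so treat 58–65% as provisional until late qPCR checks it.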